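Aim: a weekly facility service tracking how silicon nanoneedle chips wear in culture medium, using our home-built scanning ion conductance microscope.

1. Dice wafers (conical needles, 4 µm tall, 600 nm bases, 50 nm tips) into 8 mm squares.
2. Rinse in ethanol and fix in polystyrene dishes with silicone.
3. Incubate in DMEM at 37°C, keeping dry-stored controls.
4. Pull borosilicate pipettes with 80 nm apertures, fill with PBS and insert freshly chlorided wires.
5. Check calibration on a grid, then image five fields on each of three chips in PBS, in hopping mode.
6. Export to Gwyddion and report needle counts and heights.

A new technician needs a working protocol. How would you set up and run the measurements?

Each reported height begins as a drop in ion current, so we need to ask what produces that drop. Over a flat surface, the sample obstructs the pipette opening, and the approach stops before contact. Over a 50 nm tip, an 80 nm opening remains largely unobstructed because ions flow around the needle. The pipette may keep descending until the tip enters it or its glass rim meets the flank.

These flanks are only about four degrees from vertical, so a small sideways offset produces a large height error. We could record a point well down the shaft, miss a needle between pixels, or break it. Hopping more than 4 µm prevents sideways collisions during travel, but it doesn't improve sensing during descent. A calibration grid checks the scanner's scale, and its broad features would not expose this problem.

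Now let the needles wear. A blunted tip blocks more current and is detected nearer its true summit, so a shorter needle could appear unchanged or even taller. A thinning needle could instead vanish from the count while still standing. Dry controls cannot correct this, because the error changes with the very shape we are tracking. Any needles snapped by the pipette would also be recorded as wear.

Other risks look smaller. Silicon can continue dissolving in PBS, especially if porous, but a short session at room temperature should add little to a week in warm DMEM. Ethanol rinsing and silicone mounting are shared with the controls, and freshly chlorided wires should limit drift.

I would make one change before handing this over: base the service on tilted scanning electron microscopy. The technician would withdraw separate chips each week, rinse away salts, dry them from ethanol, and report counts and tilt-corrected heights alongside identically processed controls. I am fairly confident that the proposed pipettes risk misleading wear curves, although the size of the error is uncertain.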